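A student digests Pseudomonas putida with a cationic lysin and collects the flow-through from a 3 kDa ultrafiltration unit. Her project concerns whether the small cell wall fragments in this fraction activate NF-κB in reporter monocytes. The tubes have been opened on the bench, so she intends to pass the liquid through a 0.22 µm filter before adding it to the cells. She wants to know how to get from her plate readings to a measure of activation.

Begin with what produces a reading. In the linear range, a well gives a background B, plus S from dissolved stimulants, plus A from stimulants in particles large enough for a sterilizing filter to catch. Treating these as additive, the unfiltered fold activation is U = (B + S + A) / B, and the filtered value is F = (B + S) / B. The share removed is therefore (U − F) / (U − 1) = A / (S + A).

That share can approach one in crude supernatant from lysin-killed bacteria, possibly because the enzyme binds bacterial polymers into aggregates. The evidence is slim, but it is reason to assay such supernatants unfiltered after plating them for sterility.

This sample, however, has already crossed a 3 kDa membrane, whose pores are far smaller than 0.22 µm. The lysin, the large polymers and any aggregates stayed behind, and the question concerns only what came through. Thus A is effectively zero, F equals U, and she should filter as planned.

The procedure follows directly.

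1. She filters the fraction, along with endotoxin-free buffer, lysin alone and an untreated bacterial suspension that have each been through the same ultrafiltration.
2. She adds 20 µL of each to about 50,000 monocytes in 180 µL, using several dilutions in triplicate, and incubates for 20 hours.
3. She includes known agonists, among them a small one such as muramyl dipeptide, to establish that the cells can respond to wall fragments.
4. She measures viability, since toxicity would depress the readings.
5. She divides each sample's mean signal by the mean for the processed buffer, which gives F = 1 + S / B.

A value reproducibly above one and above the lysin-only and untreated controls indicates that digestion released small activating molecules. She can report it as the activity of the low-molecular-weight fraction.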